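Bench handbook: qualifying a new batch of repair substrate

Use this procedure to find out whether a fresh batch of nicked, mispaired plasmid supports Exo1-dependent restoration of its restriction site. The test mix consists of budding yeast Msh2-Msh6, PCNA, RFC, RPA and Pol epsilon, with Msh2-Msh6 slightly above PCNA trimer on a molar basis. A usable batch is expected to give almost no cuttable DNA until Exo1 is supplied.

1. Confirm the polymerase. With Pol delta, this much Msh2-Msh6 suppresses strand-displacement product, making a core-only blank too high. Pol epsilon does not displace strands, so this mix has no such background to lose and needs no extra-PCNA control.

2. Split the mix, adding about 1 fmol Exo1 per 10 µL to one half and buffer to the other, so that only the nuclease differs.

3. Incubate and digest both together to keep their yields comparable.

4. Subtract the buffer control. Accept the batch if that control is near zero and Exo1 gives clear product.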